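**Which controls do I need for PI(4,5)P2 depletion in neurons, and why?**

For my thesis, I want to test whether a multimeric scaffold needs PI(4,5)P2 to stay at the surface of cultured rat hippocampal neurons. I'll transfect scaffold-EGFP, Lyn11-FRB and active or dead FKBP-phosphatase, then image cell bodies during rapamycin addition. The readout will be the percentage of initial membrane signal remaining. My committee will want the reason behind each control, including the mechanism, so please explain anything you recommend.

The most useful addition is a comparison of the scaffold alone with scaffold plus Lyn11-FRB, before rapamycin.

The reason is an observed effect: this anchor lowers membrane localization of at least one oligomerizing, lipid-binding protein in COS-7 cells. Dead-enzyme cells can't expose the loss because they express the anchor too, and "percentage remaining" starts at 100 regardless. It isn't established for neurons, which is why you should measure it there.

Tell your committee that the mechanism is unknown. Soluble mCherry produces no clear loss, which argues against co-transfection in general being responsible, but doesn't identify a cause.

Match scaffold expression, total DNA and time after transfection so that the groups are comparable. Use separate coverslips for lipid reporters, several of which also reduce the affected protein's localization. From mean membrane and cytosolic intensities, calculate L = 100 × M/(M + C), and compare it without normalization. Include free EGFP, since complete release leaves about 100 × L(EGFP)/L(baseline) percent of the initial score. A reduced baseline therefore narrows your measurable range.

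If L is unaffected and well above EGFP, your experiment measures retention over minutes, although a negative won't exclude a role in recruitment or assembly. If L drops, first try less anchor or another tether. These are unvalidated options, so require both baseline recovery and rapamycin-induced release of a PI(4,5)P2 reporter.

Check any weak response by co-expressing constitutively active 5-phosphatase IV for 14 hours without the anchor. Compare with inactive enzyme and scaffold alone, and confirm that a PI(4,5)P2 reporter detaches while a phosphatidylserine reporter remains. Loss specific to active enzyme supports direct or indirect dependence.

The reason for this step is that the protein affected in COS-7 barely responds to rapamycin-triggered depletion, yet loses localization under constitutive depletion. Whether the anchor causes that difference is unknown, since enzyme and timing also change. The assembled protein might simply hold on through other contacts.

Whatever the explanation, if the anchor lowers your L, record a negative as inconclusive and run the constitutive test.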